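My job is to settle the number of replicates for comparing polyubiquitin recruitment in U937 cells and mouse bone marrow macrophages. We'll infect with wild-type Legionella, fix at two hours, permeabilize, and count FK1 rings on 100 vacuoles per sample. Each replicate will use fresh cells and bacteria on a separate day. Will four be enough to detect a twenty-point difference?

Pseudoreplication isn't the trouble, as every day is an independent experiment. Before calculating power, though, I notice that a positive means something brighter than its neighbourhood, and the two groups supply different neighbourhoods. If one is bright enough to swallow the signal, it will do so every time, and repetition will only tighten the error bars around a wrong answer.

Here the neighbourhood is cytosol, whose polyubiquitin FK1 also stains. It's faint in the mouse cells. If it's strong in our U937, I could get a highly significant recruitment defect that doesn't exist. Both types usually score well intact, at about 55–80%, but labs differ over U937 masking and nobody knows why.

I'll therefore set the number after an intact-cell pilot with wild type and dotA in both hosts, at matched, unsaturated exposures. Clear separation means we stay with intact cells, and I can size the study from their day-to-day variation. If cytosol drowns the wild-type rings, we'll stain vacuoles spun from postnuclear supernatants of both hosts, confirming that the mouse score holds and dotA remains negative. I'll then estimate the variance from those preparations, still counting at least 100 vacuoles per replicate.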